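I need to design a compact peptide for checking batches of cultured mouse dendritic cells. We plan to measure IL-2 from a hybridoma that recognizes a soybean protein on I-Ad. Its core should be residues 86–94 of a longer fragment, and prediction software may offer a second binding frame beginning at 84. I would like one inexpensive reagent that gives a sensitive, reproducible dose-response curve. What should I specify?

Begin four residues before P1 and keep them all native: 86 − 4 = 82. My first design is therefore 82–94, amidated at the C-terminus.

I would otherwise have cut at 84, keeping just the standard backbone contacts. But for ovalbumin on I-Ad, read by DO11.10, the equivalent cut reduces potency about sevenfold and the top response by a third. Glycine replacements make up only part of the potency, so I won't use a generic spacer.

I'll also leave residue 84 unchanged. Ovalbumin retains full activity with an overlapping frame intact. Disrupting mine would make sense if it demonstrably masked the epitope or I needed a single register, and a software prediction gives me neither reason.

The gain may not carry over to soybean, since native flanking residues don't improve potency in every I-Ad epitope. I'll titrate 84–94 alongside 82–94 on our hybridoma, with the same terminal chemistry. Unless the short one is at least as good in both potency and maximal IL-2, our batch test will use 82–94.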